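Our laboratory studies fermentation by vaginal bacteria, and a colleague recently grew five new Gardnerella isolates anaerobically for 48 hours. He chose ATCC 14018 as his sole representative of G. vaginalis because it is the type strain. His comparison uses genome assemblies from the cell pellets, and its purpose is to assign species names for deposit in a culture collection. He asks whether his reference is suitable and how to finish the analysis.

His reference is suitable. Choosing by type status causes trouble when one strain has to stand for a species' metabolism. ATCC 14018 carries a premature stop codon in the gene for pyruvate formate-lyase and gives no detectable formate, whereas UPII 315-A and other Gardnerella secrete this acid, which another vaginal anaerobe can consume. For an acid profile or a feeding experiment, he would have to verify the relevant pathways in the exact strain first.

Here, however, he is assigning names from genomes. A species name is formally attached to its type strain, and one stop codon has a negligible effect on similarity across a whole genome. He should proceed in the usual way.

1. Check each assembly for completeness and contamination, since a mixed culture can give an ambiguous identity.
2. Download the ATCC 14018 genome and the type strain genomes of the other named Gardnerella species, recording their accession numbers.
3. Calculate average nucleotide identity between each isolate and each reference, and note how much of each genome aligns. The 16S rRNA gene alone separates these species poorly.
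4. Assign an isolate to its closest species when identity exceeds the conventional boundary of about 95 to 96% and most of the genome aligns.
5. Examine borderline cases with digital DNA-DNA hybridization, using about 70% as the boundary, and with a core-genome tree. Leave an isolate as Gardnerella sp. if it matches no named species.
6. Submit the names together with the identity values, reference accessions and software versions.

He needs neither a replacement reference nor a formate assay to complete the deposit.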